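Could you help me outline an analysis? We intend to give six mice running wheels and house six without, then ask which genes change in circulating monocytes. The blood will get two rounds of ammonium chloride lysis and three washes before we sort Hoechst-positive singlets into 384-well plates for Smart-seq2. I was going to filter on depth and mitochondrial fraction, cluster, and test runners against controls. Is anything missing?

Add a per-well globin measurement. Even with that preparation, a large minority of good wells may contain haemoglobin transcripts. Your filters can pass them, and a heavy globin share could bias the exercise comparison.

Reserve a few no-cell wells per plate. After sequencing, take each well's mean of log(normalised CPM + 1) across Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, where CPM is counts per million. Plot that score, raw globin counts and globin fraction by mouse, plate and wheel access. If the blanks hold as much globin as the cells, correct for background and tighten your handling.

Should globin be slight or rare, your original pipeline will do. Should it be widespread and substantial, keep every clearly identified leukocyte with adequate non-globin depth. Test runners against controls twice, once with the score as a covariate and once without, because the benefit of adjusting is unsettled. Then repeat the test in globin-free monocytes, and base your conclusions on the changes that hold throughout.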